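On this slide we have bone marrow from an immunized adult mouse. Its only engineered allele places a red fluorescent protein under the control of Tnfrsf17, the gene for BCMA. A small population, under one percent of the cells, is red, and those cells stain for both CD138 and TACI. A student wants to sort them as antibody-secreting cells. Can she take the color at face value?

She can. Remember when we would hesitate: constitutive Cre records expression permanently. This very gene fires briefly in 4- to 8-cell embryos, which is probably why BCMA-Cre colors the entire mouse. Before trusting any such driver, you examine each stage from oocyte through early post-implantation, however specific the adult reporter appears.

But her mouse carries no recombinase. Any fluorescent protein made in the embryo was degraded or diluted long ago, so red means recent expression, and her two markers confirm the identity. She should gate the red cells and sort.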